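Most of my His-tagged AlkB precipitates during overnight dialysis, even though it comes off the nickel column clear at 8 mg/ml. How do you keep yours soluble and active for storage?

My best bet is that the salt drops too far while the protein is concentrated. I'd skip overnight dialysis and put the eluate straight through a desalting column into cold 20 mM Tris at pH 8, 300 mM NaCl, 10% glycerol and 1 to 2 mM DTT. If you must dialyse, dilute to 1 to 2 mg/ml first and use that buffer for two changes of about two hours each. Keep the pH at least one unit from your construct's calculated pI.

The next suspect is leached nickel, which can bridge His tags as the imidazole leaves. Add 1 to 2 mM EDTA to the fractions immediately, before any DTT, then remove it during buffer exchange. Oxidation is the other likely cause, so use fresh DTT or 0.5 mM TCEP. Leave iron and ascorbate out of the stock, since they promote oxidative damage.

To tell these apart, dialyse small portions overnight in your current buffer, changing one thing in each: higher salt, fourfold dilution, EDTA or fresh reductant. Spin and compare the supernatants on a gel. If none helps, cleave the tag and finish with gel filtration, or try an MBP fusion. The supernatant from your present batch may still be usable, so spin it hard and assay it before discarding anything.

For storage, snap freeze single-use aliquots at about 2 to 4 mg/ml and keep them at minus 80°C. A working stock in 50% glycerol at minus 20°C is convenient for a few weeks. Allow for the salt carried into your reactions, since high concentrations can reduce activity.

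Check activity before and after freezing on a substrate containing m1A, such as tRNA, using primer extension or mass spectrometry. A reasonable starting mix is 50 mM HEPES at pH 7.5, 50 to 100 µM ferrous ammonium sulfate, 1 mM 2-oxoglutarate and 2 mM ascorbate. Make the iron and ascorbate fresh, because oxidised stocks can make good enzyme look dead.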